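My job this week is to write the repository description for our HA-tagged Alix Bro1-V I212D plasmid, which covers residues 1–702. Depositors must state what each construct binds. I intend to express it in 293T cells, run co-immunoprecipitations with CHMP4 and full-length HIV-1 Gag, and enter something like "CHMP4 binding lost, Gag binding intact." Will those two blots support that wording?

They won't, because Gag is held at both NC and p6, and one contact could carry the pull-down. This mutant binds full-length Gag, at least anecdotally, yet unquantified blots show it losing p6-deleted Gag, which wild type binds.

I need to compare the deposited construct with wild type against full-length, p6-deleted and NC-deleted Gag, matching expression and inputs. Wild type must recover all three. If the mutant misses one, my description will name that defect and warn users against attributing its phenotypes to CHMP4 alone.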